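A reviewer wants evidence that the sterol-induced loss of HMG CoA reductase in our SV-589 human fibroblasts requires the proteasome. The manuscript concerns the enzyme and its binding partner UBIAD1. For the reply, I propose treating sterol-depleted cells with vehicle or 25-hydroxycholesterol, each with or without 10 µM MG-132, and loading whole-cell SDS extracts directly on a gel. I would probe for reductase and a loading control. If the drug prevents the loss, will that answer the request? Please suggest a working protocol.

Most people would begin by blocking the proteasome with MG-132 and seeing whether the protein survives. For your question, that is the right experiment.

The mention of UBIAD1 brings one hazard to mind. When reductase is immunoprecipitated from sterol-treated SV-589 cells, less UBIAD1 accompanies it after MG-132 treatment, despite the better supply of reductase. That matters when a conclusion rests on how much partner comes down. You are loading whole extracts and measuring total reductase, so no complex has to be recovered, and the hazard has no bearing on your readout.

1. Plate equal numbers of cells for your four conditions: solvents alone, sterol alone, MG-132 alone, and sterol with MG-132.
2. Switch them for 16 hours to medium supplemented with 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate, so that reductase accumulates.
3. Start 10 µM MG-132 or its solvent 1 hour ahead of the sterol.
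4. Add 1 µg/ml 25-hydroxycholesterol or vehicle, and incubate at 37°C for the interval used to show reductase loss in your manuscript.
5. Harvest all dishes together in SDS buffer with protease inhibitors. Warm the samples gently, because boiling can aggregate reductase.
6. Load equal amounts of protein, and image reductase and the loading control within the detector's linear range.
7. Correct each reductase band for loading. Calculate the fraction remaining as the sterol value divided by its matching vehicle value, separately with and without MG-132.
8. Repeat on independently grown cultures and show the individual values.

If the fraction remaining is consistently much higher with MG-132, you can tell the reviewer that the sterol-induced loss depends on proteasome activity. Run the four conditions you proposed and use that blot in your reply.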